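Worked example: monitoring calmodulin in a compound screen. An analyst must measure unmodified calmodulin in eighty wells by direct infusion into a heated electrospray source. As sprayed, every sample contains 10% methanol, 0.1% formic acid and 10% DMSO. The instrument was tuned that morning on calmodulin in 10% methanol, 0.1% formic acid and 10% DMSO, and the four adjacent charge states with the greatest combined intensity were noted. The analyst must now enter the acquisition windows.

Moving the windows to lower charge on account of the DMSO would count its effect twice. An adjustment matters when tuning is done without DMSO, because roughly 5–15% can reduce the charge of acid-unfolded proteins, by two or three charges near the top of that range. That behaviour is not seen in every laboratory and is best checked in the sample solvent. Here the tuning solution already was the sample solvent, so the spectrum includes any shift. The analyst enters the four noted states, using m/z = M/z + 1.007 for average mass M and charge z.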